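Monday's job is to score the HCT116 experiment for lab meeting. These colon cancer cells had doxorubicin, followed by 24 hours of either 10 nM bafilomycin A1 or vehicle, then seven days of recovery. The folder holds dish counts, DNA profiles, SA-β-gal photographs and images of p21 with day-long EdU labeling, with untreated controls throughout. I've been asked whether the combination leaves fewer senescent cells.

I can't make blue staining a requirement. Bafilomycin can almost abolish it a week after washout, so cells that still look senescent would vanish from my tally. I'll count enlarged, p21-positive, EdU-negative cells, taking size and p21 cutoffs from the untreated 95th percentiles. DNA content above 4C will provide supporting evidence. Both go on the slide as fractions and cells per dish. My score still needs validating, so I'll compare it with SA-β-gal after doxorubicin alone. If only the stain drops in the combination arm, I'll suspect the assay.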